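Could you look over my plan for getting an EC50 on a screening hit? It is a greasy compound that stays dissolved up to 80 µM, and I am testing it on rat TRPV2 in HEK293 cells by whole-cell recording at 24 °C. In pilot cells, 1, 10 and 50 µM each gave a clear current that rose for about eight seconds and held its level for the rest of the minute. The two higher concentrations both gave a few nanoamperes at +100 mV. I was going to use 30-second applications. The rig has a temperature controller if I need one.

Your 30-second applications at 24 °C are suitable. The case that needs extra work is a weak, poorly soluble agonist whose TRPV2 current is tiny or keeps climbing for minutes. Short applications then underestimate the steady state, and the remedy is one agonist-free heat ramp to about 60 °C followed by recording at 42 °C. Your currents settle in about eight seconds, even at 1 µM, so heating has nothing to correct.

Hold at 0 mV, ramp from −100 to +100 mV once a second, and collect a stable baseline. Apply 0.1, 0.3, 1, 3, 10, 30 and 50 µM in that order, with the same solvent content throughout. Confirm that each response is flat before switching, especially at the two lowest concentrations, which are below your pilot range.

Average the last few sweeps of each application, subtract the baseline, and fit I = Imax/[1 + (EC50/c)^h], where c is concentration and h is the Hill coefficient. Treat −100 and +100 mV separately. Include vehicle and untransfected controls, check that the highest concentrations give similar currents, and report the EC50 at 24 °C.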